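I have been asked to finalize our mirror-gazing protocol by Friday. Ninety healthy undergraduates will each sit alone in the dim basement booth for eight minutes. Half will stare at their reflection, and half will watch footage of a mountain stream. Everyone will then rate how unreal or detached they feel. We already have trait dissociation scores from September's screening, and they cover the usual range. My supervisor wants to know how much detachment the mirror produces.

What catches my eye is that our controls will watch passively, alone, in dim light. That can itself raise depersonalization/derealization in people with average or high trait dissociation. If both groups become detached, subtracting one from the other will understate the mirror's effect.

I'll replace the stream with a factual article on architecture, keeping the booth, lighting, and eight minutes. Reading keeps the mind working and appears to cause little detachment, although it can still raise absorption. The evidence is thin, so I'll measure both states before and after, and check my readers' change across trait levels.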